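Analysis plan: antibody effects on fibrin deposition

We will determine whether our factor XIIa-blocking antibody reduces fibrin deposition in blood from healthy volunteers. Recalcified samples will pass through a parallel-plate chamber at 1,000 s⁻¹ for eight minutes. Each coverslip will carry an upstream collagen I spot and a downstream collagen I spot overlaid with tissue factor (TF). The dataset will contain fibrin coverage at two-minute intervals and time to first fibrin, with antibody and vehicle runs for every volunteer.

The conventional analysis would test efficacy on collagen and treat collagen/TF as a factor XIIa-independent control, which could make a working antibody look both weak and nonspecific. Collagen alone barely clots in this interval, whereas the abundant fibrin on immobilised TF can still depend partly on factor XIIa.

Our primary endpoint will therefore be Δ = vehicle coverage − antibody coverage on collagen/TF at eight minutes, calculated within volunteers. The secondary contrast will be Δ(with TF) − Δ(without TF), which we expect to be positive. Both baselines will be reported, and percentage inhibition will be omitted wherever vehicle coverage approaches background. A reduction on TF will not alone count as off-target activity.

Reference arms will receive corn trypsin inhibitor (CTI, 40 µg/mL at collection), inactivated factor VIIa (1 µM), or both. The combination should outperform either blocker.

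Because support for this pattern is thin and varies between laboratories, we will first titrate TF until vehicle fibrin accumulates mainly during minutes four to eight. If CTI has no effect, we will readjust TF before evaluating the antibody.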